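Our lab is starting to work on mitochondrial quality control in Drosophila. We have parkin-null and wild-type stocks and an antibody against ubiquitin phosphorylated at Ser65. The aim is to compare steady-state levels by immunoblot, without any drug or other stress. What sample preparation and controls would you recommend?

Homogenise intact flies in detergent, so that membranes are solubilised before anything is discarded. It is tempting to concentrate a rare mitochondrial modification by isolating mitochondria, but that makes these genotypes look misleadingly alike. The modified organelles in the mutant are disrupted and often huge, and they probably fail to follow healthy ones through differential centrifugation. Exactly where they go is unsettled.

Match the animals for age, since the signal rises over time; males aged 2–3 days work well. Use 5–20 per tube in 180 µL of chilled RIPA with protease and phosphatase inhibitors. Give three 10-second rounds of bead-beating with cooling, followed by 10 minutes on ice. Spin for 5 minutes at 21,000 × g, take 90 µL, spin that for 10 minutes and take 50 µL. Load 30 µg in LDS buffer and quantify against a total-protein stain.

Expect a strong mutant signal and almost none in wild type. Include Pink1 nulls as the negative control, and wild types given 5 mM paraquat for three days as the positive.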